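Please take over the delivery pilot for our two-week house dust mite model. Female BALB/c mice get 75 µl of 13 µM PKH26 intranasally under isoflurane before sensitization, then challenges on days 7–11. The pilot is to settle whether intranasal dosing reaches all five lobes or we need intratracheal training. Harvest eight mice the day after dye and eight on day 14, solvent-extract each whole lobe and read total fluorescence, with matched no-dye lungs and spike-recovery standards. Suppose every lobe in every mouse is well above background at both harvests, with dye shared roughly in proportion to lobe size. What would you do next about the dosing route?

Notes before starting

Before crediting the route, I need to be satisfied that fluorescence in a lobe means liquid arrived there. Lung autofluoresces, and mite-driven inflammation adds eosinophils and macrophages that could raise the background. But the matched no-dye lungs cover tissue signal, the spikes cover differences in extraction and quenching, and the early harvest comes before the challenges. A strong signal in every lobe at both times isn't credibly background.

Could dye have landed in one place and moved? PKH26 lodges in membranes and is taken up by phagocytes, so by day 14 it may have passed between cells or left for lymph nodes. That would matter if I were identifying the originally labelled macrophages. Here I only need its location by lobe, and the next-day group already shows the pattern. Cell traffic is very unlikely to distribute dye among five lobes in proportion to their size overnight. Swallowed dye is no better an explanation, since such a membrane-bound label should hardly reach lung from the gut.

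Whole-lobe extraction also can't separate bronchial from alveolar deposition. Dye caught only in the bronchial stumps, though, would have little reason to track lobe size, and 75 µl under isoflurane is ample for aspiration into the lower airways. In any case, the pilot asks about reaching lobes, for a model of airway inflammation. Sections would answer a finer question than the one deciding the route.

Some of the dose will stay in the nose or be swallowed, and intratracheal delivery might reduce that loss. Still, sixteen mice without a single missed lobe, and with roughly proportionate shares, leave no coverage defect for it to fix. An occasional poor instillation remains possible with either technique.

On that result I'd keep intranasal dosing, at the volume and anaesthetic depth piloted, and start the main experiment without intratracheal training or another pilot. I'd have very little doubt that it reaches all five lobes.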